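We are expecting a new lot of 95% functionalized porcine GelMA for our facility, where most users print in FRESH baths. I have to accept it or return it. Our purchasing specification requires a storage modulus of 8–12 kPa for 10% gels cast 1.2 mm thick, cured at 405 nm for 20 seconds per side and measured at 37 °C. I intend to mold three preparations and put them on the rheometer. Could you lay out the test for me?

Your molded samples are the right ones for this decision. Castings mislead when someone uses them to state the stiffness of GelMA printed in a gelatin microparticle bath, because those prints are more than ten times softer and swell about twice as much. Your specification is written for cast gels, and you are inferring nothing about a print. You can compare your readings directly with its limits.

1. Write down the acceptance rule before starting, including whether the range applies to the mean or to every preparation. That keeps a borderline result from influencing the rule.
2. Make three separate 10% solutions from the new lot, using the specified buffer and photoinitiator concentration. Separate weighings reveal preparation error that several discs from one tube would hide.
3. If you still have an accepted lot, prepare it alongside. It will help you tell a change in the material from a fault in the lamp or rheometer.
4. Fill the 1.2 mm molds without bubbles. Check the lamp intensity, then cure at 405 nm for 20 seconds per side.
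5. Rinse and equilibrate the gels as the specification directs, using the same liquid and timing for all of them.
6. Measure the storage modulus at 37 °C with the specified geometry and settings. Where those are left open, 8 mm punches between sandpaper-faced parallel plates at 1% strain and 0.1 rad/s are workable.
7. Average the discs within each preparation, then calculate the overall mean and spread. Record them as cast values, together with the lot number and curing conditions.

There is no need to print anything or to scale the readings. Doing either would give you a number that the limits were never meant to judge. With the equipment checks in order, accept the lot if its castings meet the 8–12 kPa requirement, and return it otherwise.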